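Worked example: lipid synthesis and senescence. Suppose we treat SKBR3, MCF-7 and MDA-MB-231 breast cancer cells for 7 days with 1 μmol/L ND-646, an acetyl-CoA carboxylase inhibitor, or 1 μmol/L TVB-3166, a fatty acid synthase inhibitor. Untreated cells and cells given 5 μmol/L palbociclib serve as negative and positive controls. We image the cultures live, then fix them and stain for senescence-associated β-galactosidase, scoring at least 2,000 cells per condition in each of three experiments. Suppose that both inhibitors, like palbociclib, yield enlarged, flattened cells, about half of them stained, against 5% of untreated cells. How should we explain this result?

The two inhibitors block consecutive steps in fatty acid synthesis. ND-646 lowers malonyl-CoA production, whereas TVB-3166 prevents its conversion to palmitate and tends to make it accumulate. A shared phenotype therefore points to reduced fatty acid supply. It also makes off-target action unlikely, since two unrelated compounds would need to converge by coincidence.

One concern is that the stain reports lysosomal β-galactosidase, which can increase with crowding or metabolic stress without senescence. Crowding fits poorly, because the untreated cultures should be densest and only 5% of their cells stain. Lysosomal stress could contribute, but alone it explains less well a tenfold rise accompanied by enlargement and flattening in living cells. Those changes are characteristic of cells that keep growing after division stops, as with palbociclib.

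A second concern is permanence. Cells can display these features during drug exposure and later resume dividing, and this also applies to palbociclib. That possibility limits the claim of irreversible arrest, but leaves the observed phenotype intact.

The best explanation is that inhibiting de novo fatty acid synthesis induces a senescence-like state in a substantial fraction of these cells. Plausibly, restricted lipid supply causes membrane and metabolic stress that halts division, while serum lipids sustain survival and enlargement. Its occurrence in p53-mutant SKBR3 and MDA-MB-231 cells suggests that wild-type p53 is not required. EdU labelling and regrowth after washout would establish whether the arrest is durable, and rescue with albumin-bound fatty acids would test the proposed cause.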